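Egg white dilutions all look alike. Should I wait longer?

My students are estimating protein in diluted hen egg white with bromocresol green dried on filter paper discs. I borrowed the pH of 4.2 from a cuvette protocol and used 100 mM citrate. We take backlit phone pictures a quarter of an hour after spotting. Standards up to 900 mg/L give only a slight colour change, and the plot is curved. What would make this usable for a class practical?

Best answer: Remake the discs with 2.5 mM dye in just 10 mM citrate at pH 5. A pH that suits cuvettes can be too acidic on paper, where going up about one unit may double or triple sensitivity. Your strong buffer can also weaken and bend the response, which waiting is unlikely to cure. Evidence is thin and egg proteins may differ, so calibrate pH 4, 5 and 6 side by side, three discs per standard. Keep the steepest red-channel line that stays straight across your range, however green the protein-free disc appears.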